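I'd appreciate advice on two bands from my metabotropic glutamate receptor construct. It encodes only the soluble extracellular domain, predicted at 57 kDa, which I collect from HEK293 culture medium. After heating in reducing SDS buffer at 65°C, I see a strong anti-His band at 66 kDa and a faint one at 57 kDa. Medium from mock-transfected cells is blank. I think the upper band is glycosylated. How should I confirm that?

Your reading is reasonable, and you can go straight to a glycosidase digest. Heating in SDS creates aggregates that mimic glycoforms mainly in proteins with many transmembrane helices. Your secreted domain contains none of the receptor's helices, so a cold detergent extraction for comparison is unnecessary.

Denature an aliquot with heat as usual, treat it with PNGase F according to the supplier's instructions, and run it beside a mock digest. If the 66 kDa band drops toward 57 kDa only with enzyme, label it N-glycosylated. A faint band that stays at 57 kDa is consistent with unglycosylated chain.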